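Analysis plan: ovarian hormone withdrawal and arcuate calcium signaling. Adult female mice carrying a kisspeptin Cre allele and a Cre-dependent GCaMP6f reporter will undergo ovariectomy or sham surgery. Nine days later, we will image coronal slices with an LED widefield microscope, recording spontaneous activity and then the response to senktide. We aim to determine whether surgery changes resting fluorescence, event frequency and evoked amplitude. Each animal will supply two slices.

The central decision is illumination. Ovariectomized tissue may be several times brighter at rest, despite a constitutive promoter, apparently similar indicator protein and no rise in event frequency. It also tends to respond more strongly to senktide. Optimizing on shams could therefore cut off the very responses we want, while optimizing on ovariectomized slices could lose sham events in noise.

We will first pilot both groups with our strongest senktide application and inspect raw cell pixels at the peak. Evidence for the brightness difference is limited, particularly for its size, so this pilot will determine our settings.

In the main experiment, every slice will first be imaged at a single nonsaturating setting. Resting fluorescence will come from event-free frames after background subtraction.

If one setting also captures events well in both groups, we will retain it. Otherwise, exposure and gain will stay fixed while we adjust the LED to match baseline histograms, initially placing the 90th percentile of pixel intensity below about 30% of camera range. Sham slices may require nearly maximum output.

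We will record all settings and measure delivered power. Because matched images no longer show the biological difference, we will approximate it using (fluorescence − camera offset)/(power × exposure).

Events will be expressed as ΔF/F0 = (F − F0)/F0, with F0 defined as resting fluorescence, and detected against each cell's own noise. Models will nest cells within slices and animals. Amplitudes will be interpreted alongside resting brightness, since a larger denominator reduces an identical absolute increase.

Before comparing groups, we will verify that peaks are unsaturated and that adjusted baselines and bleaching are similar. We will not attribute brightness to expression without measuring indicator protein, or to resting calcium without a calibrated ratiometric or lifetime measurement.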